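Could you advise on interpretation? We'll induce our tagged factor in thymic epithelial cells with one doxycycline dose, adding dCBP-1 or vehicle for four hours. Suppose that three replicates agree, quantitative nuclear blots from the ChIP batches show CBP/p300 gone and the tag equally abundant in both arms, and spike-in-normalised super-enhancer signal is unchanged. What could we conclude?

Your treatment could reach the source of your signal, which can distort any comparison. In Raman microscopy, for instance, the field that turns liquid crystal molecules also shifts the focus used to watch them. With your design, brief CBP/p300 degradation can boost the transgene, letting surplus protein cover for weaker binding despite spike-ins. That calls for separate inducer titrations.

Such masking needs a surplus, however, and your blots would show none in the very cells assayed. Keep the common dose and take the result at face value: CBP/p300 is largely dispensable for maintaining this factor's occupancy at those sites over those four hours.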